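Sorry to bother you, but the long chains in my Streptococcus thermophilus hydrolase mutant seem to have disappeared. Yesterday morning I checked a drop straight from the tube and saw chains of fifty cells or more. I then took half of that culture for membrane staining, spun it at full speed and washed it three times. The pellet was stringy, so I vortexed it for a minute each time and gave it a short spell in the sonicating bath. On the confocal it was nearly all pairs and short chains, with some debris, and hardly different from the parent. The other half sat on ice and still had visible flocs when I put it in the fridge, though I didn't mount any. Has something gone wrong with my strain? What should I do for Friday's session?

Your strain is almost certainly fine. The chains were there before processing, and vortexing and sonication readily snap them, which also explains the debris. Mount a drop of the refrigerated half to confirm, and only restreak from the freezer if chains are missing there and in a fresh culture.

For Friday:

- Grow fresh mutant and parent cultures to the same stage and handle them identically.
- Add dye directly to the culture. FM 4-64 or Nile red at 1 to 5 µg/ml for five to ten minutes usually needs no wash.
- Mix by inversion and use cut tips, with no vortexing or sonication.
- If background is high, let the chains settle or spin at 500 g for three minutes, then gently replace the medium.
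- Mount on 1% agarose without pressing the coverslip.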